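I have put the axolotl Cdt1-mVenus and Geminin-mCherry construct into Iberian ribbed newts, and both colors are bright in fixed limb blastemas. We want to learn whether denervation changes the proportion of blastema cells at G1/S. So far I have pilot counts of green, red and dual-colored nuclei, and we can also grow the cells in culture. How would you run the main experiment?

Track live newt cells through an entire cycle before assigning any phases. In axolotl cells this construct is dual-colored twice, at G1/S and from G2/M through division, so equating dual color with G1/S overcounts it. Other groups' results are mixed, and you need to see what your species does. If there is just one overlap, at G1/S, score conventionally.

If there are two, estimate G2 plus M and give EdU for somewhat longer, ending at fixation. A short pulse won't work, since one population hasn't started DNA synthesis and the other has completed it. Set aside nuclei with condensed chromatin as mitotic. Among the other dual-colored nuclei, those lacking EdU are G1/S and those containing it are G2/M. Your endpoint is the dual-colored fraction times its unlabeled share.

Tune the exposure in both denervated and control limbs, whose timing may differ. You want label in mitoses and most red-only nuclei, with virtually none in green-only nuclei. Add time if mitoses are missed, and reduce it if labeled green daughters accumulate.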